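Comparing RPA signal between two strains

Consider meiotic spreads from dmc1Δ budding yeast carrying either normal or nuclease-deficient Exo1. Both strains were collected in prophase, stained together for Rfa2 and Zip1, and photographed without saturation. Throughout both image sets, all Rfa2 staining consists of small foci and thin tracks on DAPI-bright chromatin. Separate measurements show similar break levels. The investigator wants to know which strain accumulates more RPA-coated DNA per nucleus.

The standard approach is to sum nuclear Rfa2, and its weakness is that it counts RPA wherever it lies. That matters when spreads contain large clumps in DAPI-poor regions, as often happens in repair mutants with little Red1. Those clumps occur even in cells unable to resect, and they must be scored apart from chromosomal signal.

Here, all staining lies in foci and tracks on chromatin in both strains. There is nothing for a clump mask to remove, so the ordinary sum is appropriate.

Outline each Zip1-positive nucleus by the same rule, with strain identities hidden. Measure background per pixel nearby, multiply it by the outlined area, and subtract the product from the summed intensity. Plot the values for individual nuclei, then compare strains using independent cultures as the replicates.

The brighter strain can be read as having more RPA-coated DNA, and the similar break levels make break number an unlikely explanation. Fluorescence remains a relative measure. Any further claim about tract length should rest on a hotspot Southern blot.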